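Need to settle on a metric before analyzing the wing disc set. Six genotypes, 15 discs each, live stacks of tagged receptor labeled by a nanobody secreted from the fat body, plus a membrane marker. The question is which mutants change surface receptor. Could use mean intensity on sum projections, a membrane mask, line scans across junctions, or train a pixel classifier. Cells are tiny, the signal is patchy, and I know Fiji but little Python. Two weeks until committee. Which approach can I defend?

Use a membrane mask made from the marker channel alone. It picks pixels independently of your readout, averages over the patchiness and is easy to batch in Fiji.

- Choose the same pouch region and depth relative to the apical surface in every disc, excluding the peripodial layer. Work on individual slices.
- Apply a one-pixel Gaussian blur to the marker, then one automatic threshold method throughout. Inspect overlays from every genotype.
- Measure mean raw nanobody intensity in the mask and subtract background, ideally from nanobody discs lacking the tag.
- Take one value per disc, blinded, and compare mutants with control by ANOVA and Dunnett's test, accounting for imaging day.

Sum projections mix in endosomes, so keep those as a measure of total signal. Continuously supplied nanobody can build up inside cells, so a mutant with less uptake could look dimmer even with more surface receptor. Compare summed punctate and membrane signal in controls to see which dominates in your discs. Line scans make a good spot check, and Trainable Weka on the marker is the fallback if thresholding fails.

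Call the result membrane-associated signal, because in cells this small the mask will include nearby vesicles. Show that hits survive a thinner mask and exclusion of bright puncta. Check also that the mutants don't change nanobody supply, using hemolymph signal if available, and avoid dividing by the marker unless it is stable across genotypes.

Record the macro on a few discs, then freeze it before running all 90. Afterward, confirm hits, and any mutant that loses puncta, by staining unpermeabilized discs on ice.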